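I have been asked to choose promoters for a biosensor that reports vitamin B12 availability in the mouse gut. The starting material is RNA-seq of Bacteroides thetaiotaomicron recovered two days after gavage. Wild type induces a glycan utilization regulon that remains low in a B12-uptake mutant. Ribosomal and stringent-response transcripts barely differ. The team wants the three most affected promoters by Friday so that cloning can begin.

My ranking is useful only if these promoters respond specifically to B12. If the mutant has stopped inducing genes altogether, I would simply be picking wild type's most strongly induced promoters, and the sensor might go dark under any arrest. The unchanged transcripts cannot reassure me, because they describe RNA proportions and leave current synthesis unknown. I know of evidence for this only in one macrophage system, but I have no growth data to dismiss it.

Before cloning, I need an anhydrotetracycline-inducible fluorescent reporter in both strains, validated in culture, with time in air for the fluorophore to mature after translation is blocked. I will pulse separate mice shortly after gavage and on day two, each with vehicle controls. The early group establishes delivery and reporter function. For each mouse I will divide cells above the vehicle threshold by all independently labelled bacteria, and measure viable counts.

If living mutants lose their response while wild type keeps it, this dataset cannot select my sensor. If both respond late, the candidates merit direct B12 tests. Friday's list will be provisional.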